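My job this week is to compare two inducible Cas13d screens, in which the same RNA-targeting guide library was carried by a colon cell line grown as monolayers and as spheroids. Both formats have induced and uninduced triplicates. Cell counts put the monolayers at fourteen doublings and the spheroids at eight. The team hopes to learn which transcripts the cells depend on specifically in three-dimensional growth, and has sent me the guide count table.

Although the enzyme targets RNA, this is still pooled competition over unequal generations. If strong guides bottom out in both formats, per-generation scores will make them look spheroid-specific, however well the replicates agree.

So my first figure is monolayer against spheroid log2 fold change. A straight trend with slope 14/8 permits simple scaling. Failing that, I'll work in counts per million, taking each well-covered guide's uninduced mean within its format as b. Each induced value x becomes a doubling estimate, n = m + log2((x + 0.5)/b), with m set to fourteen or eight. All six induced columns go together into limma's normalizeBetweenArrays(N, method="cyclicloess"). The resulting n* becomes counts again through b × 2^(n* − m), scaled to the original read totals and rounded.

These join the unchanged uninduced counts in DESeq2 under ~ format * exposure. I must redraw the figure first, using generations as exposure if the slope is 14/8 and an induction indicator if it is near one.

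The correction is unbenchmarked and could hide a real global difference. I'll check that ribosomal genes rarely score, then measure growth for key knockdowns individually.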